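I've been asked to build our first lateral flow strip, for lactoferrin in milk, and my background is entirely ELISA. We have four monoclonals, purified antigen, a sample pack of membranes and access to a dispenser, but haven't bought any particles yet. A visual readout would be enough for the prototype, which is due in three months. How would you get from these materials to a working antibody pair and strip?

Buy 40 nm citrate gold and screen pairs directly on strips, since ELISA winners can bind too slowly for lateral flow. You'll also need backing cards, sample, conjugate and absorbent pads, and anti-mouse IgG for the control line, assuming mouse monoclonals.

Settle your cutoff first. Cow's milk contains roughly 100 µg/mL lactoferrin and human milk over 1 mg/mL, enough to overload a sandwich and erase the line. Expect to dilute 100 to 10,000-fold, or use a competitive strip with a lactoferrin test line if you need less dilution.

In month one, desalt each antibody and try conjugating at pH 7 to 9, around 10 µg per mL of OD 1 gold. Choose conditions that stay red after adding salt, then block with BSA and wash. Stripe antibodies at 1 mg/mL and 1 µL/cm on medium-speed membrane, and dry at 37 °C. Test all twelve pairings by dipping membrane-and-wick strips into conjugate with and without antigen.

In month two, take the cleanest two pairs into diluted milk and compare membranes. Lactoferrin is cationic and sticky, so start with 1% BSA and 0.1% Tween 20, raising the salt if it smears. If gold keeps aggregating, try covalently coupled colored latex.

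Use month three to dry the conjugate into pads with 5% sucrose, assemble with 2 mm overlaps, and check ten-minute readings of real samples against ELISA.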